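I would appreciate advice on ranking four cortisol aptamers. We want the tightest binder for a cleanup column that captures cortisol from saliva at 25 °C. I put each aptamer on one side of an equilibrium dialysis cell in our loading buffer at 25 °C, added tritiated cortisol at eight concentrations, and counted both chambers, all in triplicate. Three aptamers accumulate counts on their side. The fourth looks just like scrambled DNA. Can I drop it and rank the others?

Your readout counts cortisol itself on each side of a membrane, so bound ligand registers whether or not the aptamer changes shape. A flat result needs more suspicion on a sensor that reports refolding, such as an aptamer transistor. There, temperature can silence or reverse the signal while binding persists, and candidates must be compared at several temperatures. Dialysis has no such silent window. Affinity can still vary with temperature, but you measured at the temperature your column will use. Go ahead with the ordinary analysis.

1. Confirm equilibrium. Cells without DNA should have equal cortisol concentrations in both chambers, and longer incubation should not change the aptamer results.
2. Check the recovery of total counts, since steroids can stick to plastic and membranes. Check also that the DNA stayed in its chamber.
3. Convert background-corrected counts to concentrations using the specific activity, counting efficiency and sample volume. The chamber without DNA gives free cortisol, c.
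4. Subtract c from the concentration in the aptamer chamber to obtain bound cortisol, B. Remove any nonspecific binding seen with scrambled DNA at the same free concentration.
5. Fit B = Bmax·c/(KD + c) for each replicate. Make sure that the concentrations bracket KD and approach saturation, and extend them if they do not. Compare Bmax with the aptamer concentration to estimate the active fraction.
6. Rank the three binders by KD, lowest first, with confidence intervals. Treat differences within the uncertainty as ties.
7. Drop the fourth, provided the checks above pass. Report it as showing no detectable binding over the tested range in this buffer at 25 °C.
8. Couple the best candidate to your resin and measure cortisol recovery from spiked saliva, since attachment can weaken binding.

You do not need a temperature series to make this choice.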